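An immunologist would naturally assume that antibody caught in a nanovial, a tiny open particle holding one cell, came from that cell. During bulk loading, however, antibody drifts through the shared liquid and sticks to other particles, making silent cells look productive.

A botanist might likewise assume that a glowing root cell makes its own fluorescent reporter. Yet some mCherry intended for an internal compartment remains free and enters neighbouring cells, widening the apparent zone of gene activity. In both cases, the signal can exist without the thing it supposedly demonstrates.

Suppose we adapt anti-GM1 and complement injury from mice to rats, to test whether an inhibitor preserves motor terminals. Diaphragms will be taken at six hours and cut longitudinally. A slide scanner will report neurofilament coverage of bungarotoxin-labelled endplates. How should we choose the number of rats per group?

Sample size depends on the outcome, and this outcome trusts a label that may outlive its source.

| Case | Signal | Tempting inference |
|---|---|---|
| Nanovial | Captured antibody | This cell secretes |
| Root | Fluorescence | This cell expresses |
| Endplate | Neurofilament | This terminal is intact |

In mice, neurofilament can fragment by six hours and still stain. If rats behave similarly, coverage will understate injury and could hide protection even in large groups. Nothing has travelled here, so intercepting stray label cannot help.

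First inspect injured and uninjured rat terminals in confocal stacks. If fragments persist, score at least 100 bungarotoxin-selected endplates per rat, blind, as normal, fragmented or absent. Make the percentage with continuous branches primary, counting fragmented terminals as injured. Calculate group size from its variation between rats and the smallest benefit worth detecting.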